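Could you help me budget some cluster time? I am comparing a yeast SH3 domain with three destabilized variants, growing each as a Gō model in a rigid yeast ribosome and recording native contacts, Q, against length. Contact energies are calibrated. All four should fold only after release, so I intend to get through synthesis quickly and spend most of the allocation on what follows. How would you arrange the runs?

Budget first for testing the growth rate. Even late folders need time to move down the tunnel, and rushed synthesis can raise Q artificially, apparently by packing residues together. Run 30 to 50 independent trajectories at your proposed addition interval, and as many at ten times that interval. Compare mean Q, with uncertainties, at every length. If faster growth gives more contacts, slow down and repeat. Compare your variants at the shortest interval that agrees with slower growth. The evidence is too sparse to supply a universally safe setting.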